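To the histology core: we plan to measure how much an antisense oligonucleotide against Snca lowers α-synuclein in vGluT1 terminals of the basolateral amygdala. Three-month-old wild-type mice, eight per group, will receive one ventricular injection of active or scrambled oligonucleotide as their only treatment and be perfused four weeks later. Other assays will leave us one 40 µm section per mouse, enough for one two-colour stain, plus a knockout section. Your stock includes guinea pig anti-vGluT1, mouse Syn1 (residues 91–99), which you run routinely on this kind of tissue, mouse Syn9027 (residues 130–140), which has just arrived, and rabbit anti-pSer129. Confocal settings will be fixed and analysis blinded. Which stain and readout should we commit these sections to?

These are young wild-type mice receiving only an oligonucleotide, so the protein you are measuring is normal endogenous α-synuclein. Nothing has been given to seed inclusions. One colour must identify the terminals with vGluT1, which leaves one for the protein itself.

The pSer129 antibody would report only a small phosphorylated fraction, which can vary independently of the total. It therefore cannot tell you how far the protein has fallen.

That leaves the two mouse antibodies. Could Syn1 miss something important? Its epitope can become buried in fibrils, which might favour an antibody against the tail in an aggregation model. Here we expect no fibrils, so that concern falls away. Syn9027 might work well, but it is untried in your hands, and irreplaceable sections are a poor place to establish its conditions.

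A mouse primary on mouse tissue also raises the possibility of background from endogenous immunoglobulin. Perfusion should remove most of that, the amygdala lies away from the needle track, and Syn1 already works routinely in such tissue. The knockout section will estimate the remaining nonspecific signal.

The readout needs more care. If you count α-synuclein-positive puncta, terminals that merely become dimmer will vanish below your threshold. If you measure brightness only in those puncta, you select the survivors and underestimate the reduction. Outlining terminals from vGluT1 alone avoids both problems. Some light from neighbouring terminals will enter those outlines, so the result will be a relative estimate.

Commit the sections to guinea pig anti-vGluT1 with Syn1, stained in one batch. Measure mean Syn1 intensity within the vGluT1 outlines, subtract the knockout value, and express each mouse as a percentage of the scrambled group mean. Image at a matched depth, since antibody penetration may be uneven, and set exposure so that control terminals do not saturate. I am confident this is the best use of your sections, although a small reduction could escape detection.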